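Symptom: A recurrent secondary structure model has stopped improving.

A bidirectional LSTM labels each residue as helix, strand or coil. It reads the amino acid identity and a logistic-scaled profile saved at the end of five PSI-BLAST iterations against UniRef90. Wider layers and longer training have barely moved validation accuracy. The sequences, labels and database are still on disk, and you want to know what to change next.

Replace the fifth-iteration profile with those from iterations 1 and 2, placed side by side. Deep searches gather remote family members whose helices and strands may end in different places. That is probably why late profiles can cost two or three points of accuracy, and a wider network cannot restore detail missing from its input.

Rerun full sequences with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm`, permitting thousands of hits. Check that two matrices appear, and duplicate the first if the search converges early. At each position, feed the LSTM both sets of 20 log-odds scores plus the one-hot residue. Start with untransformed scores, because the logistic function makes strong ones look alike, though this matters less than the choice of iterations.

The benefit has not appeared in every lab and needs rechecking for your architecture. Train on the old input, each early profile and the pair, using several seeds, then bootstrap the validation differences over chains. Test the scaling separately.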